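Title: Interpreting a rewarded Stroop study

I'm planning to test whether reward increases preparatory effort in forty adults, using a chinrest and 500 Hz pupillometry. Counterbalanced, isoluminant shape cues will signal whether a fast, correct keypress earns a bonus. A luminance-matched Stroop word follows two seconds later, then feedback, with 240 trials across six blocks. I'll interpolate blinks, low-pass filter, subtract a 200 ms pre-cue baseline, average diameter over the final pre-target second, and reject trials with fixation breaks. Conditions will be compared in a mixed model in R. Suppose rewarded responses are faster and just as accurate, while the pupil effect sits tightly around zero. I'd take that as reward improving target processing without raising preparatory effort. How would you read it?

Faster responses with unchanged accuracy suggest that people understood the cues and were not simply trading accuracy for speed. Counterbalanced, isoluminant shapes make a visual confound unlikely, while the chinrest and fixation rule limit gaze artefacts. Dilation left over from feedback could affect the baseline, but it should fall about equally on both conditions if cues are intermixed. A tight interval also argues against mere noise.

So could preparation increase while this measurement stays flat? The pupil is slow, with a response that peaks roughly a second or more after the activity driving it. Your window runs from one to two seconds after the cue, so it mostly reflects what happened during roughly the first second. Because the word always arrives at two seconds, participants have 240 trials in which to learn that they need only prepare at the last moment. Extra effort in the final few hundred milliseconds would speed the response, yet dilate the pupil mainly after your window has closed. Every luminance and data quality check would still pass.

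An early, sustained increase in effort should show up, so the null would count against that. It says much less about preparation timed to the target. Is there anything in the pupil that would show it sooner? A dilation that has only just begun adds little to a one-second average, but it already makes the trace steeper. Since cognitive responses to the word take roughly 400 ms to appear, and your word is luminance-matched, you can follow that rise briefly past onset with little contamination.

I would therefore compare dilation rate before drawing your conclusion. Fix a window from about 700 ms before the word to 300 ms after, fit a slope on each trial, and run the same mixed model on those slopes. Steeper dilation after reward cues would suggest extra preparation that the average missed. On mean diameter alone, you risk crediting target processing with a benefit that arose before the target.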